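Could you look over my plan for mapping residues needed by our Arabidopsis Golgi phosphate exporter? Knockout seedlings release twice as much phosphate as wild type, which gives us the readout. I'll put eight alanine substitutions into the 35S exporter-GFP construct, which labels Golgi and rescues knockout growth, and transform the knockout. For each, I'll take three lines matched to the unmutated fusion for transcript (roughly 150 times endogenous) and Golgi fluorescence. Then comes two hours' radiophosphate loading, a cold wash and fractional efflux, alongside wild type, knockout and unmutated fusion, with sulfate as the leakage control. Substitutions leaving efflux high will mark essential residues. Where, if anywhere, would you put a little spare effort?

A twofold difference gives a usable but modest window between working and defective exporter. Fractional efflux largely allows for unequal loading, sulfate reports general leakage, and three lines guard against insertion effects. Matching Golgi fluorescence makes it unlikely that a missing or stranded protein will be mistaken for an inactive one.

Imagine, then, that all those comparisons behave and nearly every substitution restores normal efflux. Would the residues be dispensable? At 150 times the endogenous transcript level, that would be hard to say. Protein need not rise in proportion, but a mutant retaining a few percent of its activity could still supply all the transport a seedling needs. Matching the lines gives them all the same excess. Completely dead proteins should still show up, while severely impaired ones could pass as normal.

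Is high efflux at least unambiguous? Only if the working fusion lowers it, and what you have established is rescue of growth. The knockout releases more phosphate when an exporter is missing, so the readout reflects the cell's wider phosphate handling. A large excess of active exporter could disturb that handling, or reach the plasma membrane in small amounts and release phosphate directly. Your unmutated control would reveal this, but only after months spent making the lines.

Both risks come from the dose, and both are cheapest to address before cloning. Testing the existing 35S line could settle the second, but a good result would leave the first untouched. Lower expression addresses both, at the price of dimmer GFP.

I would put the effort into the unmutated fusion at near-endogenous expression before making the eight mutants. Express it from the native promoter and run your efflux assay beside wild type and knockout. If it restores efflux and its Golgi signal is measurable, build the substitutions in that construct. If it fails either requirement, use the weakest 35S expression level that meets both, and treat rescuing substitutions as retaining some activity, without calling those residues dispensable.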